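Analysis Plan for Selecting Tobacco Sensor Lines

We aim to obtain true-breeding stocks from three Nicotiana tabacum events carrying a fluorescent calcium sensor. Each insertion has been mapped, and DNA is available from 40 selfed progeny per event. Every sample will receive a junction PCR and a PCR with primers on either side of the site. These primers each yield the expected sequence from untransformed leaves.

The flanking primers have been tested only on DNA containing their intact target, although tobacco is allotetraploid. Homozygotes offer no amplifiable target, which may let a same-sized product from the other subgenome appear. Two-band plants will therefore remain provisional until the assay for that event has identified homozygotes.

The deciding evidence will be the sequence of the flanking product from those plants, compared with both subgenomes and the genomic portion of the junction product.

Plants with target bases at diagnostic positions will be recorded as hemizygous. Those with consistent homeolog bases will be recorded as probable homozygotes and retested using primers with additional 3' mismatches to the homeolog. We will accept the new assay when these plants lose the band and hemizygous siblings keep it.

An event with only on-target products and no homozygotes among at least twelve carriers will be set aside as possibly abnormal, noting whether both junctions amplify.

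Before releasing a stock, we will run junction PCR on 16 unselected selfed offspring. All must be positive, since a normal hemizygote yields at least one negative 99% of the time.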